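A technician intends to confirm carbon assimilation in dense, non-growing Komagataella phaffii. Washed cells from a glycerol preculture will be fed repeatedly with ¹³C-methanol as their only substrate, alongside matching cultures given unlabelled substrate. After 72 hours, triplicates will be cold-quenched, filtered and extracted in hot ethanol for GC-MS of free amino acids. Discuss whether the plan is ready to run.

Model answer: Natural ¹³C might be mistaken for incorporation, but the unlabelled cultures account for it.

A subtler issue is that short-lived molecules are examined only after several days. If their labelled input stalls, continued replacement washes out the evidence. This affects resting cells fed only formate, which are best harvested near 24 hours. Most of their pools lose enrichment by 72 hours, probably because energy runs short and unlabelled biomass carbon enters.

These cells, however, receive methanol. Its oxidation yields up to twice as much NADH, and non-growing K. phaffii fed on it keeps gaining label over three days. The proposed harvest falls within that period of accumulation. The plan is ready, and the technician should harvest at 72 hours as written.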